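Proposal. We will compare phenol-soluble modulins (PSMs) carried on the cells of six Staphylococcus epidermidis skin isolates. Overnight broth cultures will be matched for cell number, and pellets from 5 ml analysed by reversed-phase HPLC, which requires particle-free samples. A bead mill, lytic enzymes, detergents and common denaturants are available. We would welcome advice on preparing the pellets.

Review. Unequal growth is the obvious objection, but matching cell numbers answers it.

However, your instrument will see only what survives clarification, and selective losses at such a step distort both totals and comparisons. Software that outlines leaf cells can hide a mutant's extra lobing, probably because it drops the most convoluted cells.

If you break the bacteria, discarded debris could similarly remove peptide, making a well-coated isolate look sparse. In S. aureus, on evidence from one strain, lysostaphin followed by CHAPS recovers less PSM than washing intact cells, possibly because released proteins or lipids adsorb it. For your species this is only a suspicion.

I would start with intact cells, vortexed for 10 minutes in 300 µl of 6 M guanidine hydrochloride and then centrifuged. Before adopting any lysis method, split a pellet and compare intact and lysed portions, each with and without a known peptide spike added before the spin. Please do not describe a cleared lysate as total cell-associated PSM.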